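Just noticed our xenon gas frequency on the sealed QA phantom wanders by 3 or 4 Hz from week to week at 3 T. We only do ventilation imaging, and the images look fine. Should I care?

No, that's fine. At 3 T, 3 or 4 Hz is about 0.1 ppm, far too small to affect excitation and only a small fraction of a pixel at usual ventilation bandwidths. Ordinary changes in shim, phantom position, temperature and the main field can easily account for it.

Keep logging it, with the phantom in the same spot each week. I'd only investigate a sudden jump of a few tens of hertz or a trend that keeps accelerating. If that happens, check the proton frequency, since a real field change moves it about 3.6 times as many hertz.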